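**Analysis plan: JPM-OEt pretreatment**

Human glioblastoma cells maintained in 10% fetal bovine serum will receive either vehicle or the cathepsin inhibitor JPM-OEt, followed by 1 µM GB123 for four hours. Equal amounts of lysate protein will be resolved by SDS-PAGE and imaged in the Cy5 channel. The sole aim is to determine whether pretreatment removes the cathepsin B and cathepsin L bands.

The analysis will be a direct comparison of the vehicle and pretreated lanes at the positions of the two enzymes.

GB123 labeling of serum-grown glioblastoma cells also generates a strong band near 66 kDa, which appears to be serum albumin and is labeled by the warhead-free analog GB125 too. That band causes errors when it is included in total activity or interpreted as another protease target. This study does neither. Its only endpoint concerns cathepsin bands that migrate well below 66 kDa, so their loss can be read whatever appears higher on the gel. No change of probe or additional correction is needed.

Paired samples will be run on the same gel and displayed with identical scan and contrast settings. The cathepsin B and L bands will be located in the vehicle lane using the size marker, and the corresponding positions will be inspected in the JPM-OEt lane. Each band will be reported as lost, reduced or unchanged, and the experiment will proceed with GB123 as designed.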